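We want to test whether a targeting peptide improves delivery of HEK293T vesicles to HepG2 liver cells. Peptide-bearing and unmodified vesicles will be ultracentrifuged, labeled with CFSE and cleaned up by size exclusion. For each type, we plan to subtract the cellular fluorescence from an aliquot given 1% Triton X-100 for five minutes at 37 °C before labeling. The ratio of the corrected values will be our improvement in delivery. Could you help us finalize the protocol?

Fluorescence in this assay arises when CFSE attaches to proteins, the labeled material elutes in the fractions you collect, and some of it associates with cells. Nothing in that sequence guarantees a dark Triton sample. Ultracentrifuged 231-Br vesicles given your treatment still generate puncta with no apparent loss of cellular signal, conceivably through vesicle survival or the labeling of protein aggregates. If that carries over to HEK293T preparations, you could be dividing one near-zero difference by another.

Validate the subtraction for each vesicle type before calculating any ratio.

1. Split the peptide-bearing preparation into mock and detergent halves, and do the same with the unmodified preparation. Take all four through identical labeling and purification.

2. Add a buffer control for autofluorescence, a dye-only control for carryover, and identically processed unconditioned medium for serum particles. Low values here will not establish that your puncta are vesicles.

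3. Compare each detergent eluate with its mock partner using particle counts, fluorescence and electron microscopy. You are looking for the disappearance of labeled particles, and a pass for one vesicle type does not cover the other.

4. Give replicate HepG2 wells equal eluate volumes within each pair, and image them beside the dye-only wells. Both detergent samples must come down to that level.

5. If either stays bright, increase the detergent per particle and extend treatment beyond five minutes. Regard this as an experiment that might fail, and rerun steps 3 and 4.

6. Revalidate after any change of label, purification or treatment order.

If both blanks pass, use matched inputs of the two types, account for any difference in labeling brightness, and calculate (peptide mock − peptide Triton) / (unmodified mock − unmodified Triton). If either fails, vesicle delivery may still be occurring, but leave out the Triton subtraction and report the peptide's effect on cell-associated CFSE-labeled material until you have identified that material.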